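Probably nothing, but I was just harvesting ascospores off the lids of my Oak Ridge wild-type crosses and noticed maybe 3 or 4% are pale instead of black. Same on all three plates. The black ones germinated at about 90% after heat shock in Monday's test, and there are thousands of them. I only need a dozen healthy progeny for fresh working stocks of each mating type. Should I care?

No, a few percent pale ascospores is normal in a wild-type cross. They're usually immature or aborted, and 90% germination of the black ones says your crosses are healthy. A rearrangement or spore killer would typically give far more, around 25 to 50%.

1. Heat shock some spores in water at 60°C for 30 minutes and spread them on agar.
2. Pick about 20 well-separated germlings from black spores onto Vogel's minimal slants, which leaves spares of both mating types.
3. Grow them for about a week and test against A and a testers.
4. Keep vigorous isolates of each type, and put them on silica gel or at −80°C straight away so you can restart without another cross.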